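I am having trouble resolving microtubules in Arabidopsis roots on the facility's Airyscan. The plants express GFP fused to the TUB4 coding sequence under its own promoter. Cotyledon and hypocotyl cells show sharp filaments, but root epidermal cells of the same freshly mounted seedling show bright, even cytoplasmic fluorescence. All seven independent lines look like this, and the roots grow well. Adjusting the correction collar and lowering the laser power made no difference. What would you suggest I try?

I'd change Thr166 of TUB4 to alanine (T166A), keeping your promoter and using N-terminal GFP. Wild-type GFP-TUB4 labels shoot microtubules but stays cytosolic in roots, so more transformants are unlikely to help. T166A incorporates well there, probably by escaping phosphorylation. Check new lines for root twisting, and compare with another marker before studying dynamics or tubulin phosphorylation.

1. For a quicker route, image an established root marker, such as mCherry-TUA5 or GFP-MAP4-MBD, mounted the same way. If it shows filaments, you can switch to it. Choose moderate expressers, as MBD can cause bundling and twisting.
2. While waiting for seed, try your dimmest line, focusing just beneath the outer wall of elongated epidermal cells, where the cytoplasm is thinnest. Expect faint filaments at best.
3. If you need these particular plants, use whole-mount anti-tubulin staining with a red secondary. Normal growth suggests the arrays are intact, and this would confirm it while giving you orientation data.

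Your existing lines remain useful for shoot work.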